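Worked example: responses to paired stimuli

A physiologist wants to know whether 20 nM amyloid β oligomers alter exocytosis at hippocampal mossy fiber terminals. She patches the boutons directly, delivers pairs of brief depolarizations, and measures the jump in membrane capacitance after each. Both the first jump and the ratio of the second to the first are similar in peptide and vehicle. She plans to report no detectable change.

Begin by asking what generates the signal. When a paired-pulse ratio comes from AMPA receptor responses, an unchanged value under amyloid β does not exclude altered release, and vesicle imaging is needed. One proposed reason is that oligomers desensitize resting receptors and conceal a fall in the ratio. That idea is unreplicated, and findings on desensitization vary between laboratories, so anyone using that readout should check their own preparation.

Here the signal is membrane added to the terminal as vesicles fuse. Postsynaptic receptors play no part in measuring it, so there is no need to block their desensitization or add imaging to bypass them.

The ordinary analysis therefore applies. Confirm stable access resistance, and measure each jump after the conductance transients have settled. Divide the mean second jump by the mean first jump for each bouton. Compare first jumps and ratios between groups, accounting for boutons from the same animal, and give confidence intervals. Her conclusion stands for this dose, terminal and stimulus.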